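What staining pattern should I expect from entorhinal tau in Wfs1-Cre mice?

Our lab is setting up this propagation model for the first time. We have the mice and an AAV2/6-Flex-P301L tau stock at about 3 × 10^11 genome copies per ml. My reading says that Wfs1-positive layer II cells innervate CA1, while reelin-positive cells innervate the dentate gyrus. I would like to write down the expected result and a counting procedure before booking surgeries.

Best answer: Write down your depth alongside your prediction, because that wiring diagram predicts dentate sparing only for dorsal injections. With 700 nl at AP −4.85 and ML +3.45 mm from bregma, expect the following at four weeks.

- At DV −3.3 mm, tau reaches CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, with little in the dentate. Choose this for early Alzheimer-like spread.
- At DV −3.7 mm, tau reaches the dentate, and CA1 stains more weakly.

The deeper Wfs1 population may include stellate cells that join the perforant path, but that is unproven. The shift itself has limited support, so try a Cre-dependent reporter at each depth, stain for Wfs1 and reelin, and locate the terminals.

For the real cohort, assign placements before viewing the hippocampus, and never merge dorsal with ventral cases. Cut sagittal series spanning roughly 0.9 to 3.2 mm lateral. Call a soma positive at twice the signal of negative neurons in its image, then subtract dentate density from CA1 density. To support transfer, confirm that tau is mostly entorhinal at one week and that few tau-positive CA1 cells contain transgene RNA.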